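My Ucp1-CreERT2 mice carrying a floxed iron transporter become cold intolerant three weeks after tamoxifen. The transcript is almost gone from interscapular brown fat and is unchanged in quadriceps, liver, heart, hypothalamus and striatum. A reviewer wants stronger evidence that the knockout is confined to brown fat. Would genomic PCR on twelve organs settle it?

Survey a Rosa26-tdTomato cross first, and choose PCR tissues from what fluoresces. This driver can recombine in a small fraction of choroid plexus cells despite negative results like yours, and twelve organs could easily leave that structure out. Match your age, tamoxifen and housing conditions, inspect organs broadly, and section the ventricles with the plexus preserved. Then test each positive site separately for the deleted transporter allele. Tell the reviewer about the choroid plexus explicitly, including whether you examined it. Support for this exception is thin, and labeling alone proves neither transporter loss nor a role in cold intolerance.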